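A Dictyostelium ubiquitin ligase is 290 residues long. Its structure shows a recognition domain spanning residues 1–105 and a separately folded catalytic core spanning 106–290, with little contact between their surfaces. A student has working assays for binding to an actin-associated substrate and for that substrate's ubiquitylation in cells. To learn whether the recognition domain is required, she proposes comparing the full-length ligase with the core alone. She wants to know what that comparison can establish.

Start with what produces the band. Substrate recovered in a tagged-ubiquitin pulldown reflects endogenous ligases plus the introduced enzyme. As rough bookkeeping, S = B + A, where S is the signal, B is background and A is the introduced ligase's contribution. At equal expression and comparable background, a difference in S between two constructs reflects whatever distinguishes those proteins.

That difference is hard to assign when more than the domain's function changes. A core fragment often lacks a linker that helps bind substrate, and a point mutant carries an altered domain that may interfere with the rest. Either can make an unnecessary domain appear required.

Here the domain ends at 105, and the core runs from 106 to the end of the protein. No linker or tail is discarded, and no damaged domain remains. The proposed construct removes exactly the part in question, so she should proceed.

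1. Express residues 106–290 and the full-length ligase with the same promoter and tag, and confirm similar abundance.

2. Include empty vector and a catalytically inactive ligase to estimate B.

3. Pull down tagged ubiquitin and blot for the substrate, using matched inputs and unsaturated exposures.

4. Compare S(core) − B with S(full length) − B. Treat the comparison as approximate, as is usual for blots.

5. Measure association separately by co-immunoprecipitation, because binding and modification need not change together.

6. If the core retains both functions, conclude that the domain is dispensable. If it loses one, make the ordinary checks on a new fragment by testing folding or self-ubiquitylation and a slightly shifted start site. Persistent loss in a competent core supports a requirement for the domain.

Either conclusion applies to this substrate at the expression level tested.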